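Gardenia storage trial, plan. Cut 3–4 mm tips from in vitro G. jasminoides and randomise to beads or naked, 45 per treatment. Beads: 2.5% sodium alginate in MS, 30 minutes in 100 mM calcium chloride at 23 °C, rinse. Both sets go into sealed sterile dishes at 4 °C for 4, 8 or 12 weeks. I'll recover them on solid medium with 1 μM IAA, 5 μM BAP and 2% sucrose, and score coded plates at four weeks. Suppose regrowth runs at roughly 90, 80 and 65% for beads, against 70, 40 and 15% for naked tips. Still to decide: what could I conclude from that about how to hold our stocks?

Let's start with the gaps, which are 20, 40 and 50 percentage points in favour of beads. Both sets share their source, storage temperature and recovery medium, and the advantage grows with time, as we would expect if beads slow deterioration.

Could the calcium bath injure the tips, or the hardened coat trap them? Only the bead group gets those steps, so any harm would not cancel. But 2.5% alginate and 30 minutes in 100 mM calcium chloride are ordinary conditions, and 90% regrowth after four weeks leaves at most about ten points for handling injury and early storage losses together. Any such penalty also works against beads, so it cannot have produced their advantage.

What else differs? A bead supplies water and MS salts as well as a coat, while the naked tips, as described, have no medium. A tip of 3–4 mm can dry out even in a sealed dish, and that could explain much of the gap. It would matter if we claimed a special effect of alginate, or that beads beat tips stored on agar. For choosing between these two ways of holding stocks, though, moisture and nutrients are part of what we get by using beads, so the comparison is fair.

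We could conclude that encapsulation is the better of the two methods at 4 °C and use it for short-term holding. About eight weeks is a sensible renewal interval if we want roughly 80% recovery. Twelve weeks is workable if we accept losing about a third, which means storing at least 16 beads for every ten shoots needed, plus a margin. Naked tips lose 30% by four weeks and are a poor option thereafter. We should not extrapolate beyond twelve weeks or assume that beads outperform cold-stored cultures on medium, which this trial does not test.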